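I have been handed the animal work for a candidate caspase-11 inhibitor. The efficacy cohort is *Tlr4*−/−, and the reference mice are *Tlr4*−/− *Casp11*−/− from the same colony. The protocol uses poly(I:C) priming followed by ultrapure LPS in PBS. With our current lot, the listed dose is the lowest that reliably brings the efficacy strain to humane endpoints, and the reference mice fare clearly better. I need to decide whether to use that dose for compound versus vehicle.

What else could make the compound look protective? My usual worry would be TLR4. In mice that have the receptor, a moderate challenge can require it alongside caspase-11 even after poly(I:C). A TLR4 blocker then passes for a caspase-11 inhibitor, and the challenge has to rise until primed *Tlr4*−/− mice succumb too.

But every animal here already lacks TLR4, and the efficacy strain reaches endpoint at the listed dose. Those deaths cannot require the receptor, and the compound cannot rescue anything by blocking it. The double knockouts show that caspase-11 contributes. Raising the dose would add severity without making the answer clearer.

I will keep the protocol as written. I will randomize to compound or vehicle, size the log-rank comparison from our existing survival times, and have temperature and endpoints scored blind. Observation will run beyond 48 hours because this background can decline slowly. Concurrent double knockouts will show the most protection I should expect from selective inhibition. I will also request enzyme data, since survival would not distinguish caspase-11 from gasdermin D.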